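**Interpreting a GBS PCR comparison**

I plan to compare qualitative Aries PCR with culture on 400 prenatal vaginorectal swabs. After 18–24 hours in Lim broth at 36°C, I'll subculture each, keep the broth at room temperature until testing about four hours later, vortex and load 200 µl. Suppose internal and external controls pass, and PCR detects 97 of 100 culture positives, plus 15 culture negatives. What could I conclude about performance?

I'll start by filling in the table. There are 100 culture positives and 300 culture negatives, giving 97 positive by both methods, 3 by culture only, 15 by PCR only and 285 negative by both.

Could four hours at room temperature degrade the bacteria or their DNA and turn weak positives negative? The internal control wouldn't reveal that, since it checks extraction and amplification. But GBS is hardy, its DNA is protected within a thick cell wall, and PCR doesn't need living cells. Overnight enrichment also usually leaves the target orders of magnitude above the detection limit. Most of the DNA would have to disappear to change a typical call, which is implausible in four hours. The three misses more likely reflect poor enrichment, a target sequence variant or a misidentified colony.

My larger question is what the 15 extra positives mean. Culture can miss GBS that is sparse, nonhemolytic, nonviable or overgrown by enterococci, so many may be real detections. Contamination or nonspecific signal remains possible, although passing negative controls argue against a widespread problem. These counts alone can't settle it, and it matters because those specimens account for the entire apparent shortfall in specificity.

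I would conclude that the PCR agrees well with enriched culture, and that the hold doesn't undermine the comparison. Sensitivity relative to culture is 97% (95% confidence interval roughly 91 to 99%), specificity is 95% (roughly 92 to 97%), and overall agreement is 95.5%. Culture confirms 86.6% of PCR positives and 99.0% of PCR negatives. PCR calls more specimens positive, 28% against 25%, probably because it finds carriers that culture misses. Before claiming that, I would test the 18 discordant broths, alongside some concordant ones, by selective reculture and a PCR against a different target, keeping the original figures as the primary result.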